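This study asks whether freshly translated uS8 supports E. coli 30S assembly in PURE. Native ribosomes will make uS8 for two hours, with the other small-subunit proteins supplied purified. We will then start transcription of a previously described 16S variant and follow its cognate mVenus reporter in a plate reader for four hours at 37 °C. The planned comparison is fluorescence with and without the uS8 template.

Fluorescence accumulates whenever either ribosome population initiates on the reporter. Subunits built from unmodified parts are comparatively weak, so modest native translation could inflate or hide the uS8 effect. Omitting the uS8 template cannot resolve this alone, because it also changes competition for resources.

Reporter validation therefore comes first. Experience with published orthogonal Shine–Dalgarno (SD) sites is inconsistent, spanning no detectable leak to roughly 10%. We will cross candidate and normal reporters with native and engineered subunits, include a 16S-free blank, and calculate two ratios:

Leak = native candidate output / native normal output.

Discrimination = engineered candidate output / native candidate output.

Should the published pair leak, we will test the complements of the standard strong SD and native anti-SD, paired antiparallel at the original spacing, with purified bS1. Background leak near 2% is possible but needs local confirmation. We require only that native ribosomes ignore mVenus, whatever else new subunits translate.

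The main comparison will use 0.03 µM native 30S, 0.3 µM 50S, a normal SD on uS8 and a control lacking the 16S template.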